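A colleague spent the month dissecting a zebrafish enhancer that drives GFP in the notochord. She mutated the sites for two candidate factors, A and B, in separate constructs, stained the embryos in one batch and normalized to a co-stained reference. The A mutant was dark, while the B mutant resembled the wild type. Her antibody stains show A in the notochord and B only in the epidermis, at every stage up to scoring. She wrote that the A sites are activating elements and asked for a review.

A reporter goes dark either when it loses an activating input or when it loses protection from a repressor. In the second case, the repressor's sites can seem dispensable, because it was already being blocked. When two factors share cells, it therefore takes a construct with both sets of sites mutated, scored for restored expression, to assign their roles.

Here, however, B is confined to the epidermis. It cannot occupy the enhancer in notochord nuclei, so the dark notochord cannot result from B being freed to repress there. Its absence also explains why mutating its sites did nothing. She does not need a double mutant for this pair.

Her comparison of each mutant with the wild type is appropriate, and her normalization preserves differences in overall brightness. After the routine check that her substitutions spare overlapping sites, she can report that the A sites are required for notochord expression, that A is a plausible activator, and that the B sites are dispensable in this tissue. I would approve the analysis with that wording.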